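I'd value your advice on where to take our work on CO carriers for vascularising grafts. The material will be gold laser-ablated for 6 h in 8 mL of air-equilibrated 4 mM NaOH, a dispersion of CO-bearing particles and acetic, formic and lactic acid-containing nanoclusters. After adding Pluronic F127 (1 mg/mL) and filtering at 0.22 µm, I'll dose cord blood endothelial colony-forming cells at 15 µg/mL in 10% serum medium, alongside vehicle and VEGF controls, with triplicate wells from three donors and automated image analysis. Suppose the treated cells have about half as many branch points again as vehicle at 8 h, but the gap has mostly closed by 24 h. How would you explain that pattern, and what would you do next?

Let's start with the timing. In a standard matrix assay, these cells form networks within hours, then plateau and prune. A 50% lead that fades by 24 h suggests faster assembly, with vehicle catching up, so we needn't assume the carrier has run out.

Could the acid-containing nanoclusters be responsible? Even if the whole 15 µg/mL were acid, we would have only about 0.17 mM lactate, 0.25 mM acetate or 0.33 mM formate, and the real amounts are probably far lower. Lactate generally promotes angiogenesis at several millimolar, and our serum already supplies roughly one millimolar. Traces of acetate and formate are similarly unlikely drivers.

We should also consider the gold, which our vehicle lacks. Bare gold particles tend to be neutral or inhibitory towards angiogenesis, whereas low-dose CO promotes endothelial migration, so CO fits better.

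Our likeliest reading is that the carrier accelerates early network formation, probably through CO, with little change in final extent. Next we would image from 2 to 24 h to confirm catch-up, measure intracellular CO release, and compare with CO-depleted particles at matched gold and Pluronic doses. If the lead tracks CO, we move to a three-dimensional graft model and ask whether it brings earlier, lasting perfusion.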